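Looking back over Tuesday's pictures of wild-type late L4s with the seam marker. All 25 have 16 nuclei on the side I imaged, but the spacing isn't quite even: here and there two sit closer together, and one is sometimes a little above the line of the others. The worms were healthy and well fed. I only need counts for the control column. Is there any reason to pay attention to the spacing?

No, that spacing is normal. Seam nuclei aren't perfectly evenly spaced or aligned, and the worm's posture on the pad adds small shifts. With 16 in all 25 animals, you have the expected wild-type result, so enter 16 per side (n = 25, one side scored per animal) in your control column.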